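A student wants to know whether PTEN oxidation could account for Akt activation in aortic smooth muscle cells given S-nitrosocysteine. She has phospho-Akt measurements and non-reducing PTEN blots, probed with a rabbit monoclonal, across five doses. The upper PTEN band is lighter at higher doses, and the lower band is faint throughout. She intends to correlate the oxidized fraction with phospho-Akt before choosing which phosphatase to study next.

**1. The upper band fades while the lower band gains nothing. Why does that matter?**

Some PTEN is unaccounted for. S-nitrosocysteine can produce an oxidized species that the antibody barely recognizes. Oxidized/(oxidized + reduced) would then stay low despite substantial oxidation, and she might wrongly dismiss PTEN.

**2. What should she correlate with phospho-Akt?**

She should use percent loss of reduced PTEN, 100 × (1 − R_dose/R_untreated). R is the upper band divided by the lane's total-protein stain, never by combined PTEN signal. A correlation would support PTEN's involvement without proving it.

**3. How can she tell that the loss reflects oxidation?**

Poor detection has not been established across antibodies, so she must test hers. She divides each SDS lysate, free of excess alkylator, among vehicle, 20 mM ascorbate and 20 mM DTT. After 30 minutes in the dark at 25°C, she adds non-reducing buffer containing 100 mM maleimide and runs one gel. DTT should bring every dose to the same level. If ascorbate reduces a known S-nitrosothiol but restores no PTEN signal, a disulfide is likely.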